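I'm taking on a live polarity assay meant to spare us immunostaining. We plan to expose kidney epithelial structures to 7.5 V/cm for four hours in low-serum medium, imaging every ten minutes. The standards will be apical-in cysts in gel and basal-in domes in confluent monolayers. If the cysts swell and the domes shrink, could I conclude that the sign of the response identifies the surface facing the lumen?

My standards differ in attachment as well as orientation, since only one is joined to a sheet that can move. When a stimulus acts on that second difference, its effect gets credited to the first.

If the field drives the monolayer into collective migration in low serum, as it does in ordinary medium, I expect the domes to deflate, probably because their edges fail. That would look just like basal-to-apical pumping. But with migration halted, domes inflate as cysts do, so transport provisionally appears to be inward for either orientation. My assay could be sorting structures by whether their surroundings move, and would call a stationary basal-in dome apical-in.

I couldn't draw the conclusion, then, and must test the standards with the sheet at rest. I'll adjust LY294002 to around 25 µM, inhibiting PI3K just enough to stop flat monolayers without reversing them. Both standards and their shams will get it an hour beforehand and throughout. I'll score only domes whose tracked surroundings move no more than in shams. If those swell along with the cysts, as I expect, we keep staining for polarity.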